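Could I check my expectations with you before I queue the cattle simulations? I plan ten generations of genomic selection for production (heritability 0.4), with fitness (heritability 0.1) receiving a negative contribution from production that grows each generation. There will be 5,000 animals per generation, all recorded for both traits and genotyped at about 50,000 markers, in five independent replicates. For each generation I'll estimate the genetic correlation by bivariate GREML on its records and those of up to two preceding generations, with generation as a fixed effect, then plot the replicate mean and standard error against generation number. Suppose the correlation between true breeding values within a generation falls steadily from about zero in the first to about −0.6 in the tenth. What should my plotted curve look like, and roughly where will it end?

Bivariate GREML fits one genetic covariance and one pair of genetic variances to all the records you give it. The generation effect removes shifts in the means, but it doesn't let the covariance change. Each estimate is therefore roughly an average over its window, and with equal numbers per generation, it mostly describes the middle one.

So how much do the older records hold you back? Your true correlation falls by 0.6 over nine steps, or about 0.067 per generation. The first point uses only its own generation and should sit near zero. The second averages two generations and should be near −0.03. From the third onward, you are plotting an estimate centred one generation earlier than its label. That gives roughly −0.07 at generation three, −0.27 at six and −0.53 at ten, where you are averaging true values of about −0.47, −0.53 and −0.60.

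Would that offset disappear in the noise? With 15,000 records, I'd guess at a standard error of roughly 0.05 per replicate, limited mainly by the low heritability of fitness, so about 0.02 to 0.03 for the mean of five. The lag is small beside the whole decline, but it is probably larger than your error bars, and it has the same sign in every replicate. More replicates won't remove it. Selection could shift the estimates somewhat too, so I wouldn't trust the second decimal place.

I'd expect a clear, nearly linear decline, with a shallow and noisier start, running about one generation behind the truth and ending around −0.5 to −0.55. Go ahead and queue the runs, but plot each estimate at its window midpoint, or compare it with the true correlation averaged over that window. If you need generation ten itself, fit its records alone and accept the wider uncertainty.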